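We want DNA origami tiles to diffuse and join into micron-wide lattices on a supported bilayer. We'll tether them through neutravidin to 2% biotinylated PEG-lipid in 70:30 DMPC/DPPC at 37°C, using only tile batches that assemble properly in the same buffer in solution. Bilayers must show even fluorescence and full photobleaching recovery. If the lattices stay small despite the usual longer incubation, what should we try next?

Faulty sticky ends would be most people's guess, but your solution test screens those out. I'd look at the surface, which you're decorating only a little above its melting range. With so little margin, attaching something can change a material's state, and a test of long-range movement will still pass while open routes remain.

Your lipids should finish melting near 31°C, yet at 37°C neutravidin induces domains under 300 nm, apparently gel. They leave fluorescence even and recovery complete. Whether they interrupt lattice growth is only my suspicion, but you might redesign good tiles without ever seeing them.

So try atomic force microscopy next, without tiles. Scan 3 µm fields at 37°C, first bare and then after an hour with neutravidin at your normal loading. Also measure the labelled protein's diffusion against that on DMPC, keeping support, anchors, loading and temperature the same. If patches appear and diffusion is slower, even by just 15%, increase the DMPC fraction until diffusion stops rising. Then repeat the assembly well within that range, probably at 90–100% DMPC.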